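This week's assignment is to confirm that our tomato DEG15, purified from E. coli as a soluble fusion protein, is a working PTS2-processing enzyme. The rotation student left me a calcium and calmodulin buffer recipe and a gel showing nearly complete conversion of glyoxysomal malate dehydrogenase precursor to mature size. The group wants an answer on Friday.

That gel only tells me I have a protease. Unrelated enzymes make the same product from this easily cut precursor, as does DEG15 in its general mode. I need fresh enzyme to convert both thiolase and glyoxysomal citrate synthase precursors into distinct mature bands, with none in buffer or inactive-enzyme controls. I should warn everyone that bacterial material may fail, calcium and calmodulin notwithstanding. Since the conditions are unvalidated, I will seek plant-derived dimer as a positive control. If only malate dehydrogenase is cut, I will report that specific processing remains undemonstrated.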